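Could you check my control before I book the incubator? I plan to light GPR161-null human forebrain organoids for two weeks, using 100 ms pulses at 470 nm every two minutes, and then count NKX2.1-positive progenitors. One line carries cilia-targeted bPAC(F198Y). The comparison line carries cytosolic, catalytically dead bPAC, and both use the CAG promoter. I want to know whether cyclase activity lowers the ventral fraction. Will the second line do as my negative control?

Ventral counts fall in these organoids when lit bPAC keeps making cAMP. That happens even with the enzyme in the cytosol, so a working, strongly expressed cytosolic cyclase lit for weeks is itself a dorsalising treatment. Yours is catalytically dead and makes no cAMP in any compartment, so the problem does not apply. Light both lines identically, keep dark cultures of each, and compare their NKX2.1-positive fractions. Read a light-dependent fall confined to the active line as an effect of cyclase activity, and go ahead with the dead enzyme as your negative control.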